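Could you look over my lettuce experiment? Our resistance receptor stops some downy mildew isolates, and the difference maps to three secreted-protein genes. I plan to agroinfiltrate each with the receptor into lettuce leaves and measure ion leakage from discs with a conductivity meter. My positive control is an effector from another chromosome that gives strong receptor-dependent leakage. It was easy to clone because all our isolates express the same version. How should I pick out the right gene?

Your positive control is expressed even by isolates that infect. They may escape by suppressing the response to it, and mapping would find that variable suppressor while overlooking the shared effector. Your pairs give a suppressor nothing to inhibit.

Clone each candidate from both stopped and infecting isolates, dropping signal peptides if the receptor is intracellular. In your first experiment, infiltrate receptor alone (B), receptor plus control effector (D), receptor plus each allele, and, crucially, receptor plus control effector plus each allele (S). Include receptor-free counterparts to catch toxicity. Keep the effector dose and total Agrobacterium density constant, balancing with a neutral construct.

Once D clearly exceeds B, calculate (S − D)/(B − D) within each batch of leaves. Death raises conductivity, but protection still gives a positive fraction.

A suppressor fits if only the infecting isolate's allele lowers leakage, even partly, and neither allele moves the baseline. Receptor-dependent leakage caused only by the stopped isolate's allele indicates ordinary recognition. Since this relies on overexpression, check that those alleles predict infection across your isolates.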